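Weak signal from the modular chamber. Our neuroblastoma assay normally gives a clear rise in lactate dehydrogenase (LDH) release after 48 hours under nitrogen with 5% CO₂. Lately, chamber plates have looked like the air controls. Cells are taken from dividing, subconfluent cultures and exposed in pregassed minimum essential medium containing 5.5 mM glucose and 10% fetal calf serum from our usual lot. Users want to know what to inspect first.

Injury can disappear when neuroblastoma cells lose their serum but keep glucose, probably because they then spend less ATP making protein. These cultures are growing and have full serum throughout, so that explanation does not apply. Look for stray oxygen in the ordinary way.

1. Inspect the gasket, clamp and tubing, because a small leak admits plenty of air over two days.
2. Confirm the cylinder's composition and log chamber oxygen throughout a run. A reading taken just after flushing will miss a slow leak.
3. Check that the medium gets about 15 hours under 95% N₂/5% CO₂ and is transferred promptly, since it takes up oxygen on the bench.
4. Read Triton-lysed wells against cell-free medium. A strong signal shows that the LDH reagents still work.
5. Correct any fault and sample at 24, 48 and 72 hours to confirm the timing, keeping the recipe unchanged.

Serum responses are mixed across cell types, so test with and without it whenever you bring a new line into this assay.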